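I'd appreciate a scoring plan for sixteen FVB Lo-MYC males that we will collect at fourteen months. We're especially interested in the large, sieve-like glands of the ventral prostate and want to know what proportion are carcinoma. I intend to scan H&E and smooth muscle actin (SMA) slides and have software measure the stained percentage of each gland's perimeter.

The sieve-like architecture is what catches my attention. In Lo-MYC, cribriform prostatic intraepithelial neoplasia (PIN) is often almost bare of SMA, although some basal cells usually survive. A perimeter cutoff could therefore label many glands as cancer that show no invasion.

Let the software flag borders, then examine them yourself for growth into stroma. Add keratin 5 or p63 on the next section, make sure benign glands stain, and look closely for flattened basal cells.

Keep a gland in the PIN category if nothing enters stroma, noting any complete break in SMA. Where small nests push through a break, record apparent microinvasion, even if they look bland or retain basal cells. Save unequivocal carcinoma for infiltrating glands whose lack of basal cells holds on a deeper cut.

A gland with a complete break and residual basal cells may or may not have begun invading, and these rules haven't been shown to get closer to the truth. They do leave your data interpretable either way, so publish all three proportions.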